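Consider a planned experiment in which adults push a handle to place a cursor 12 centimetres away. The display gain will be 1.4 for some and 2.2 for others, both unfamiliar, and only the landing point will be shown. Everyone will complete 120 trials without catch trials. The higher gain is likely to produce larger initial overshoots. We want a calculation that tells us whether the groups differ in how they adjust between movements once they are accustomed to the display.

Each recorded error combines the person's average miss at that stage with movement-to-movement scatter. With an unfamiliar gain, the average miss typically starts large and shrinks. The adaptation rate is lower early than late, probably because the mapping is being learned, although strategies may change too.

Define the rate as −b1 in e[t+1] − e[t] = b0 + b1·e[t], with e the signed error. It is approximately 1 − r, where r is the lag-one autocorrelation. Apart from end effects, the mean squared step between errors is 2·Var(e)·(1 − r). Therefore

rate ≈ mean[(e[t+1] − e[t])²] / [2·Var(e)].

A gradual decline from a large overshoot adds relatively little to the numerator, because neighbouring errors are similar. It adds a great deal to the denominator, because early errors lie far from late ones. Whatever causes the decline, it lowers the ratio. The 2.2 group could therefore score lower over the full session even with identical late behaviour.

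We need a variance that excludes the decline. The confidence interval of a mean has a width roughly proportional to spread divided by the square root of the trial count. Going backwards, it tends to shrink until early errors inflate the spread. So, for each person, compute the robust mean and its 95% interval over trials 111 to 120, then 110 to 120, and so on to trial 1. Select the narrowest, and estimate −b1 there, for instance by robust regression.

This removes the dependence on starting error in a simulated learner with a fixed mapping. Its advantage in people is unproven, so also calculate rates from all trials and the last 30. If errors keep drifting or the late estimates conflict, try a longer session first.

For independent errors, the mean squared step is twice the variance and the ratio is one. Refit repeated shuffles of the late errors, and do not infer correction from a rate within their range. Compare the two gains on their steady-state rates.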